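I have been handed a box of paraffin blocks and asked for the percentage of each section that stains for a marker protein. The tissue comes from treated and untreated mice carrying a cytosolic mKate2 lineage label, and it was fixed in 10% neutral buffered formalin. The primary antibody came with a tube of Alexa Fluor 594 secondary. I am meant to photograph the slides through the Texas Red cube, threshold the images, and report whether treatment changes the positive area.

My first thought was that processing would have destroyed the reporter, leaving red free. I cannot rely on that. Native mKate2 fluorescence can survive formalin, embedding and dewaxing, with no antibody or retrieval needed to see it. Its excitation and emission peaks, about 588 and 633 nm, are so near the dye's 590 and 617 nm that the cube collects both.

Leaving autofluorescence aside, I would get:

Measured area = stained area + reporter area above threshold − their overlap.

Abundant labelled cells could make my answer several times too large. That secondary stays in the fridge while I do the following.

1. I will dewax and rehydrate a reporter-positive section, mount it with only DAPI, and image every channel I might use.
2. I will compare it with reporter-negative tissue at identical exposure and display settings, matching processing and treatment because injury can alter autofluorescence. Extra filled cell bodies in the expected places will point to mKate2.
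3. I will move the marker to Alexa Fluor 647, excited near 640 nm, after looking for bleed-through on the reporter-only slide. Alexa Fluor 488 is my fallback if green background is manageable.
4. I will set the threshold from these controls, requiring almost no area from the reporter-only slide in the measurement channel, and check antibody specificity on reporter-negative tissue.
5. If anyone has already used the 594, I will cut fresh sections. A higher cutoff cannot separate equally bright signals, and masking cells could erase neighbouring marker.

The DAPI-only slide can also map the lineage against a histochemical stain on the next section.

The evidence for survival is qualitative and comes from mouse airway, and the dye interference is inferred from spectra. Weak expression, long fixation, decalcification or heat retrieval could reduce the signal, so my own controls must decide. Until then, red is occupied.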